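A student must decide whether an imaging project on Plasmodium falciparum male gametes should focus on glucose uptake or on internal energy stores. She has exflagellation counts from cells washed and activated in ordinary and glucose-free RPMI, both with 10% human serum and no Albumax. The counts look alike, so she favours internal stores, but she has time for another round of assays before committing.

1. What would most people try first, and why does it disappoint?

They would omit serum, whose roughly 500 µM glucose contribution hides any requirement. However, serum-free exflagellation is erratic even with glucose.

2. What should she do instead?

She should wash and activate in 0.1% serum, which supplies about 5 µM glucose against a half-maximal need near 100 µM. Evidence is limited, so she should verify this level in three cultures.

3. Which result would favour studying uptake?

Consistently full exflagellation with glucose, and none without, would show that internal stores are insufficient.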